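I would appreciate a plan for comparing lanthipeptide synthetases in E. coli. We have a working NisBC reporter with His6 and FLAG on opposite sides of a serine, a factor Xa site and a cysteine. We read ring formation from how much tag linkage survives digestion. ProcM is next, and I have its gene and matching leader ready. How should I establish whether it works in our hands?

Make an HA/His6 reporter at the outset and test it beside your current one. Changing only the leader and enzyme assumes that tags are passive labels, but the synthetase encounters them as part of its substrate. ProcM's tolerance of natural cores need not cover acidic, highly charged FLAG, so you could discard a working enzyme. The more neutral HA can rescue cyclization.

1. Inspect the entire region after the leader, including linkers, for concentrated charge near the ring.
2. Express both reporters with the ProcM leader, with and without ProcM. Add controls in which the serine or cysteine becomes alanine.
3. Immobilize through one tag and probe the other. Divide the digested reading by the mock-digested reading and multiply by 100.
4. If neither reporter exceeds background, test a natural substrate and look for 18 Da lost per dehydration. Ring closure changes no mass, so verify it by fragmentation.

The preference for HA has little evidence behind it, and no charge cutoff is known. Compare tags afresh for each synthetase you bring in.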